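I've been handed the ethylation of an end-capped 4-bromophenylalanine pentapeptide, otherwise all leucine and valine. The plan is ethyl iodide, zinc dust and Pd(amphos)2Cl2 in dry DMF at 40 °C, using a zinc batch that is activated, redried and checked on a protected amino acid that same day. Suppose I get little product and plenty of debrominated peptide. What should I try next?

Dead zinc is the obvious suspect, but the same-day control would cover that.

What the control doesn't share is a substrate that may barely dissolve. Solid material is largely out of a dissolved catalyst's reach, so the intended reaction probably slows while side reactions gain ground. My greasy peptide could be sitting undissolved in the DMF, and I'd wrongly write it off as a poor coupling partner.

Hydrophobic bromotryptophan peptides that dissolve poorly in DMF do stall and lose bromine. That coupling tolerates DMSO, and seems to do best with DMSO as the minority solvent. For bromophenylalanine this is only a suspicion, so I'll first see whether the peptide dissolves at my working concentration. If it doesn't, I'll run small couplings in anhydrous 3:2 and 3:1 DMF/DMSO beside neat DMF, changing nothing else. I'll integrate product, bromide and debrominated peptide separately by LC-MS. If I'm right, the mixtures should give more product and less bromine loss.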